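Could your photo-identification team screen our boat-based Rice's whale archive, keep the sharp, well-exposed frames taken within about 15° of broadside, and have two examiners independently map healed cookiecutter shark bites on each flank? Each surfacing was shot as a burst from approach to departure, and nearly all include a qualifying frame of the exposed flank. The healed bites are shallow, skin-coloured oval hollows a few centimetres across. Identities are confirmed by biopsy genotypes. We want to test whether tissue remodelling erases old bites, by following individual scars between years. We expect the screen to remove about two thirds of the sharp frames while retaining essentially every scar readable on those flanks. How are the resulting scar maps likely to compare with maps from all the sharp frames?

For the screen to keep essentially every scar, we need it to keep the flanks, and we need a scar readable anywhere in a burst to be readable near broadside. The first looks secure, since nearly every surfacing has a qualifying frame. Genotypes also mean that changing scars won't make us mistake one whale for another, and two examiners will reveal inconsistent scoring.

The second rests on broadside being the best view. It minimises foreshortening, which is ideal for fin outlines and pigment marks. But these bites are skin-coloured, so what makes them show up at all? It has to be their relief, through shading on a wall of the hollow or a distorted reflection on wet skin. Those cues depend on the angles between light, skin and camera. A shallow hollow can look like smooth skin in a perfectly sharp, square-on frame, then stand out moments later as the view becomes oblique and the sheen crosses it. Selecting for good exposure might even reject some of the useful glints.

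Would foreshortening cancel that advantage? At 45° off broadside, a 4 cm bite still projects to nearly 3 cm, so it should usually remain resolvable. The discarded two thirds therefore aren't simply duplicates. They offer different chances to see each hollow, and sometimes skin exposed at another moment of the roll. Some bites will show best at broadside, but nothing suggests that nearly all will. Nor would examiner agreement reassure us, because both would miss a hollow that leaves no trace in the image.

That matters a great deal for your question. A bite caught in favourable light one year and missed the next would look just like one erased by remodelling.

So I expect the screened maps to contain fewer scars, possibly substantially fewer, with more false disappearances and reappearances, though I can't put a number on the loss. I would have us map from all the sharp frames, using the broadside ones to fix positions. We should score a bite as erased only when later frames show that patch smooth from several angles, in light that reveals comparable relief, and otherwise record its fate as unknown.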